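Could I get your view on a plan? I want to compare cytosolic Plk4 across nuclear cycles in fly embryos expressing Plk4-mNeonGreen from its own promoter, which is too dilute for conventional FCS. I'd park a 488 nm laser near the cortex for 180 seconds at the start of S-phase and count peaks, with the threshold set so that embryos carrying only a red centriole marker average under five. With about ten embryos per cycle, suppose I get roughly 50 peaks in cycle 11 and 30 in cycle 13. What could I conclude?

The first thing I'd weigh is whether peak counts follow concentration at such low signal. Background would have to supply a large, changing share of the peaks to explain a difference of 20, yet your controls average under five. Provided that holds at both stages, subtracting it only moves the ratio from 0.60 to about 0.56.

Merging of signals is even less troubling. Fifty peaks in 180 seconds is one every 3.6 seconds, whereas a passage through the focus lasts roughly milliseconds to tens of milliseconds. Chance overlaps should affect around one percent of events or fewer, and would slightly shrink the difference. Dilution is what makes counting workable here.

Counts also depend on how bright and mobile the particles are, and a threshold may favour Plk4 dimers or larger assemblies. A change in these properties would need to cut detections by about 40% to mimic your result. With the same construct, cell-cycle phase and optical settings, there is no particular reason to expect that, and similar peak heights and widths in your existing traces would argue against it. Just keep the depth constant and the spot clear of centrioles and nuclei.

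If the difference is consistent across embryos, you could reasonably conclude that cytosolic Plk4-mNeonGreen near the cortex is lower in early S-phase of cycle 13 than of cycle 11, with detectable events down by roughly 40–45%. That is a relative measure, so it gives neither an absolute concentration nor the cause, which could be degradation or recruitment to the growing number of centrioles.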